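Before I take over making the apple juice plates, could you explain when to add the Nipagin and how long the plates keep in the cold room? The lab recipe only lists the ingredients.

Add the Nipagin last, after boiling or autoclaving, once the mixture has cooled to about 60°C. The agar is still pourable then, and the ethanol in the stock won't boil off or spit. Use your recipe's amount, typically 0.1 to 0.2% final, or 10 to 20 ml per liter of a 10% stock. If it lists powder, dissolve that in ethanol first, because it dissolves poorly in water. Keep it away from flames, swirl gently to avoid bubbles, and pour promptly.

The plates keep for about a month at 4°C, often longer if well sealed. A few habits help:

- Let them set and cool completely before packing, to limit condensation, and keep them covered so stray flies can't lay on them.
- Store them upside down in a sealed, dated bag or box.
- Discard any that show mold or bacterial colonies, have cracked, or have shrunk from the rim.
- Warm them to room temperature and add a dab of fresh yeast paste just before use, since flies lay poorly on cold or wet plates.

If you get interrupted before pouring, the flask can wait in a 55 to 60°C water bath, with the Nipagin added when you return.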